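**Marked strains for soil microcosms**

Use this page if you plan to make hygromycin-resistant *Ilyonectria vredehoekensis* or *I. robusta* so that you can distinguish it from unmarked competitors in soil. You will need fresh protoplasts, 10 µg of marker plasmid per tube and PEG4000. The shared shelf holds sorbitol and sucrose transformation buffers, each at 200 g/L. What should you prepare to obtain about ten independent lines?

1. **Make fresh STC with mannitol.** Per litre, use 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0). This gives around 10–40 transformants per tube, while both shelf buffers give close to none. Our bet is that mannitol's edge over sorbitol lies in the sugar itself, as their molarities are equal.
2. **Dissolve PEG4000 to 40% in that STC.** Yields all but vanish at 20% or 60%.
3. **Combine the plasmid with 200 µL of protoplasts at 2 × 10⁷/mL in STC.** Ice for 30 minutes, slowly add 1 mL PEG solution, and ice for 30 more. Include a no-DNA tube to reveal background growth.
4. **Recover overnight at 20 °C in 5 mL TB3 medium with 220 g/L mannitol.** The expected yield assumes this medium.
5. **Embed in 20 mL TB3 agar with 10 µg/mL hygromycin B.** Subculture at 25 µg/mL to confirm resistance.
6. **Judge by resistant colonies.** *I. vredehoekensis* regrows best on sucrose despite barely transforming in it, so stay with mannitol even if sucrose plates look healthier.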